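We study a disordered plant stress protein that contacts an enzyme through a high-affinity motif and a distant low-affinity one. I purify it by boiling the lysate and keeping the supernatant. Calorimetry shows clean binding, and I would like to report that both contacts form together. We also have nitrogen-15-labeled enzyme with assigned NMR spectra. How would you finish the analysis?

Start by making a batch that is never heated or exposed to denaturant. Staying soluble after boiling does not prove that local structure aligning the motifs survived, and cooling may not rebuild it. Your calorimeter could show clean binding from the strong motif alone.

Add each preparation to labeled enzyme at matched concentrations that saturate the strong site. Follow the peaks from the weak motif's pocket, using a natively purified weak-motif deletion as the baseline. Base your claim on the unheated material. This sensitivity is not established across proteins, but smaller pocket changes with boiled material would point to it.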